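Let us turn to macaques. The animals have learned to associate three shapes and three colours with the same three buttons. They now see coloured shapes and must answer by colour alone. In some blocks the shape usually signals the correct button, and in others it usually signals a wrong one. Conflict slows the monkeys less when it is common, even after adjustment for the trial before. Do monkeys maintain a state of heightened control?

With only three shapes, every distractor keeps returning. Each can retrieve its last button press, even from several trials ago, which particularly helps congruent trials where they are common. Looking back one trial misses much of that.

So, before filtering, find each shape's latest appearance within animal and block. Code +0.5 if that press is correct now, and −0.5 otherwise. Add this to your multilevel model, holding the trials constant. If the congruency-by-block interaction goes, one remembered episode suffices. Human findings are mixed, so test this before assuming it in monkeys.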